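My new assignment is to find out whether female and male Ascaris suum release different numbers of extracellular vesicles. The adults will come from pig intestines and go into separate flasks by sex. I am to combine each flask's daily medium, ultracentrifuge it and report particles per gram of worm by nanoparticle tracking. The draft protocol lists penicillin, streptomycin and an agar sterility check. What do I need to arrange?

Above all, I must test each flask's medium for mycoplasma every day, before combining anything. Agar misses them, and they pellet with vesicles. How far they would shift my counts isn't established. I'll order a luminescence kit and run it, with controls, beside the plates.

The draft also lacks ciprofloxacin, which these cultures need to keep mycoplasma out, though the reports mention this only briefly. My wash will be 0.9% saline at 37 °C containing 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Both sexes get four quarter-hour washes followed by three hour-long ones, always in new solution. Then they go into RPMI-1640 with the drug concentrations halved, at 37 °C under 5% CO2. I'll change the medium daily and stop after day three, before they decline.

A positive means setting that harvest aside, confirming by PCR, and trying the complete procedure on new worms with new tests. Only medium that clears both kit and plate will enter my comparison.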